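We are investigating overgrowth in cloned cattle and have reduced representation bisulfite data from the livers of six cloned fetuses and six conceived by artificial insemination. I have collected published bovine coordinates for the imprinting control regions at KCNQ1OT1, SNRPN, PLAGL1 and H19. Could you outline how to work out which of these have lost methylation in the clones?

Start by checking where each signal ends. Published coordinates can fragment or shorten the true region, leaving most usable CpGs outside a strict overlap.

Graph all covered sites, including those between intervals and 1–2 kb outside them, before dismissing any locus as poorly sequenced. Bridge gaps or shift edges only through adjoining runs near 50% in controls and strongly reduced across affected clones. Average all adequately covered CpGs within those same limits for every fetus, and show the original scores alongside. This approach rests on limited mouse evidence, so verify important changes in independent cattle samples.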